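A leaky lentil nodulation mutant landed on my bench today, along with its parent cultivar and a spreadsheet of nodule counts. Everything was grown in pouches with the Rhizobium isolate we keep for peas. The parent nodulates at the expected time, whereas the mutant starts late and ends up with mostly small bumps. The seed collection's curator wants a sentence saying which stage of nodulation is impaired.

It is tempting to write "initiation," but I don't know how well this isolate suits lentil. A middling partner can make a leaky allele fail earlier and harder, masking what the gene does later. The parent's normal timing doesn't exclude that, and neither would more pouches. The evidence is slim and comes from Medicago, with no known mechanism, so I need to check it here.

First I'll rank our isolates by the parent's shoot dry weight under low nitrogen. Then comes the essential comparison: mutant and parent, grown together, receiving either the pea isolate or a highly effective alternative at equal cell density. I'll add a null allele if one exists, though it may stay bare with either.

Around day 3, I'll examine root hair curling and infection threads using lacZ- or GUS-marked bacteria, since timely primordia can accompany faulty threads.

At about days 4, 10 and 18, shifted to fit the parent's pace, I'll keep separate counts of primordia, white nodules and pink nodules. I'll compare mutant with parent for each isolate, then test whether those differences are unequal.

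At three weeks, I'll measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. I'll record the pink fraction alongside it, because a handful of nodules might fix well while most stay white.

At four weeks, I'll section pink nodules formed with the compatible isolate, looking for too few uninfected cells, disordered symbiosomes and surplus starch. At eight weeks, I'll dry and weigh shoots. These harvests need their own plants, so I'll sow extra.

The curator's sentence will credit the allele with defects found under both inocula, in our conditions, and flag anything that changes as strain-dependent. For now, I can only write, "Nodulation was delayed with our pea isolate, and the affected stage is undetermined."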